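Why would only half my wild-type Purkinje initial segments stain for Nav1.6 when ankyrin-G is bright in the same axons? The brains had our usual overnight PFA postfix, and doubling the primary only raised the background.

The overnight postfix is the likeliest cause, though a weak antibody can contribute. Nav1.6 is much more sensitive to crosslinking than ankyrin-G, so the channel gets masked while its scaffold still looks bright. Essentially all mature Purkinje initial segments should be positive, and extra primary cannot recover a hidden epitope.

I'd work through it in this order.

1. Try retrieval on the tissue you have. Heat sections in 10 mM citrate, pH 6, at 80°C for 20 to 30 minutes. On neighboring sections, try pepsin at 0.2 mg/ml in 0.2 M HCl at 37°C for 2, 5 and 10 minutes, then wash well. Keep an untreated section for comparison. If the positive fraction climbs, you have confirmed masking. Pepsin makes sections fragile, so use the shortest time that works.

2. Try glyoxal on the next brain. Perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and postfix in it overnight. Alternatively, perfuse with 1 to 2% PFA and postfix for no more than an hour or two on ice. Cryoprotect either in sucrose. Glyoxal may not beat light PFA, so compare them using the same antibody. If you need 4% PFA for other markers, keep the postfix to about 30 minutes.

3. Return to your original primary dilution, and pilot a different Nav1.6 antibody alongside. Use 0.3% Triton and allow floating sections 48 hours at 4°C. Check an existing z-stack too, because positives confined to the cut surfaces indicate poor penetration, which thinner sections of around 20 µm should help.

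4. If it is still patchy, use fresh frozen sections fixed for ten minutes in cold methanol or acetone, and then try another antibody lot.

Age matters if these are pups, since ankyrin-G arrives before Nav1.6 and partial labeling in the first couple of postnatal weeks can be real. An adult section stained alongside will settle that.

Nodes of Ranvier in the cerebellar white matter make a handy internal control, as weak nodes also point to a technical problem. Hold off on comparing genotypes until nearly all wild-type segments stain. Poor detection can create a false mutant deficit even with identical processing, so restain before calling Nav1.6 lost or even reduced. Then match fixation times and draw your measurement regions on the ankyrin-G channel so that dim segments still get counted. Because ankyrin-G crowds the granule layer, identify Purkinje segments by the surrounding Kv1.2-positive pinceau, visible by postnatal day 17, checking that both genotypes have it.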